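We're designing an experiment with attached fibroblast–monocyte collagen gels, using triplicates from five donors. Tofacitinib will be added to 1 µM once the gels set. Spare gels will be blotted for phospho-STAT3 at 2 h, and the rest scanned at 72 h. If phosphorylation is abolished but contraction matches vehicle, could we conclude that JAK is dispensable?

Your evidence that the drug works would come from the opening hours, and your outcome from days later. Hitting a target early in a slow response doesn't establish what happens when that target becomes important. In between, the exposure, the cells or both may change.

You could conclude only that this regimen doesn't stop contraction. Calling JAK dispensable would probably be wrong, with the blot making the error more persuasive. These co-cultures contract despite tofacitinib at 0 h, yet the same concentration introduced at 24 h largely holds them open. For TGF-β receptor inhibition it is the early dose that succeeds. The evidence is narrow and the mechanism unresolved, so addition time has to be a variable in your design.

Make your primary arm one that first receives tofacitinib at 24 h, into its existing medium, while vehicle gels are still uncontracted. Keep the early arm, and match vehicle throughout. An arm dosed at both times should help with interpretation: inhibition there would favour fading drug activity, while contraction would point to an effect of early exposure. Before accepting any negative, blot parallel gels after the delayed dose too.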